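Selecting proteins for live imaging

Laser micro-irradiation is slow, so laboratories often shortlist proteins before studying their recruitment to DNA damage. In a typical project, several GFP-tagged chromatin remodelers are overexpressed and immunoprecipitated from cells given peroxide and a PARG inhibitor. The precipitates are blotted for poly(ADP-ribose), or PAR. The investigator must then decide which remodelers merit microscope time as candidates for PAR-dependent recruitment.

A sound shortlist requires that every candidate had polymer available to bind. Overexpressed CHD4 leaves PAR induction intact, whereas overexpressed CHD6 largely prevents it, even with PARG blocked. Ranking by co-precipitated PAR can therefore discard good candidates. Before ranking, compare each culture's total PAR induction with that of a GFP-only culture. Wherever it collapses, incubate extract with bead-bound biotin-PAR and detect the captured protein by GFP immunoblotting. Use a known binder to validate the beads, and biotin-only beads and unfused GFP to define background. Candidates captured specifically should advance to imaging, however blank their original lanes.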